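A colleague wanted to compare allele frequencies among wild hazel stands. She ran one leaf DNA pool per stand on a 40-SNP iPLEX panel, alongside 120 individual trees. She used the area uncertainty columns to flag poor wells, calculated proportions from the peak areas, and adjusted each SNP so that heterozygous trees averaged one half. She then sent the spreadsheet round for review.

The uncertainties belong in the calculation itself. Absent alleles often receive small areas that scatter homozygotes inward. Subtract each peak's uncertainty from its area, drop assays totalling below about 3, zero remaining negatives, and recompute the proportions. Homozygotes can tighten markedly while heterozygotes barely shift. Evidence is limited, so compare cluster plots and check that rare alleles survive.

Her adjustment also fixes only the midpoint, although homozygotes can sit far from 0 and 1. She should interpolate pools linearly between each SNP's AA, AB and BB means, mapped to 0, 0.5 and 1, clamping beyond them.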